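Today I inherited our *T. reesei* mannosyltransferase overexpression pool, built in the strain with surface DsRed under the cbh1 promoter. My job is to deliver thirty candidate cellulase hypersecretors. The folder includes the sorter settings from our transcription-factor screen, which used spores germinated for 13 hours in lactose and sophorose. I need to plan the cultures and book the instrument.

Mannosyltransferases act on glycosylation, whereas those settings were chosen for regulators. A regulator can change promoter activity within hours. Extra glycosylation capacity probably pays off only when plenty of cellulase is being exported, so at 13 hours my best clones could sit inside the parent's peak. That explanation is unproven, but it makes me book the sorter for four days after inoculation.

Pool and parent each get 24 hours in 2% glucose minimal medium at 28 °C. I will move one-tenth volume into 2% microcrystalline cellulose medium and shake at 160 rpm for 72 hours. The resulting hyphae would block the nozzle, so I will release protoplasts at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in stabilized buffer. Enough DsRed survives this treatment to gate on.

After filtering, I will gently sort ninety cells from beyond the parent's range into separate wells of glucose medium with 1 M sorbitol, expecting roughly a third to recover. Overlapping profiles would call for longer induction. Day-five endoglucanase assays will decide which survivors really secrete more.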